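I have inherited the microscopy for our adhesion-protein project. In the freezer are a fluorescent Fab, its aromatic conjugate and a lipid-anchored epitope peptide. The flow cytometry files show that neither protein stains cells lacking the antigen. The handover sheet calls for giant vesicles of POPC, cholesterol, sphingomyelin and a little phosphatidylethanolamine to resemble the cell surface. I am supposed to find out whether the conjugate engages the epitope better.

This recipe copies the lipids but omits the sugar coat that probably keeps cells clean. Cholesterol and phosphatidylethanolamine encourage aromatic conjugates to stick, so I could mistake lipid binding for engagement. I will first titrate DSPE-PEG2000 from 0 to 5 mol% without peptide, keeping the smallest amount that brings the conjugate's membrane-to-background ratio down to the plain Fab's. Roughly 3 mol% is my guess, though only one Fab supports it. Then I will add the epitope, trusting its signal only if an alanine mutant in the same coated membrane stays dark.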